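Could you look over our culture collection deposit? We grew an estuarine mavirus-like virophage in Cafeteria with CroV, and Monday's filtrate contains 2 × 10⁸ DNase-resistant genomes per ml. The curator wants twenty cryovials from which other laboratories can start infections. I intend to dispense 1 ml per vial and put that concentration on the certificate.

That certificate could promise live virophage in vials containing none, since freezing reportedly inactivates free particles. The report is unquantified, so test a thawed aliquot by coinfection, but deposit carrier cells. Expose Cafeteria lacking inducible virophages to fresh, CroV-free filtrate, and passage for a week while the virophage integrates. Isolate clones, screen by qPCR, and freeze twenty vials of a carrier. Tell recipients to induce with CroV, then run one amplification in unmodified host, keeping virophage multiplicity at or below 0.01 and CroV at 0.1. Verify those instructions on one vial first.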